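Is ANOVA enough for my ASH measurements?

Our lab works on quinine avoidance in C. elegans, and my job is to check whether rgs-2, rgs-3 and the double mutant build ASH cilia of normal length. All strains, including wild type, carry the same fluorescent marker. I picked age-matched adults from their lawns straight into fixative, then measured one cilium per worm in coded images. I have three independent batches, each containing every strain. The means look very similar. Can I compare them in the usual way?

Your worms went straight from food into fixative, so they had no period of food deprivation, and what you measured was a preserved structure.

Timing becomes a problem when live RGS mutants wait off food before an avoidance test. They shift from weak responses to hypersensitivity at around 30 minutes for the singles and 45 to 60 for the double. That experiment needs a series lasting at least an hour, with wild type throughout, because one shared wait can give the wrong direction. Your fixed cilia cannot undergo that shift.

Go ahead with the standard analysis. Average the lengths for each strain within each batch, then run an ANOVA with genotype as the factor and batch as a block. Check the residuals and use Dunnett's test to compare each mutant with wild type. Report the length differences with confidence intervals, since a nonsignificant result alone does not establish equality. If those intervals exclude differences large enough to matter, conclude that cilium length is essentially normal in fed adults.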